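A worm biologist would naturally assume that RNA is safe once the animal is in warm detergent and protease. Yet the RNA can emerge in fragments, with its yield undiminished. Nucleases probably keep working while the tough body slowly opens. Taking a sample apart can leave an interval in which its own components are still able to alter it.

Exercise.

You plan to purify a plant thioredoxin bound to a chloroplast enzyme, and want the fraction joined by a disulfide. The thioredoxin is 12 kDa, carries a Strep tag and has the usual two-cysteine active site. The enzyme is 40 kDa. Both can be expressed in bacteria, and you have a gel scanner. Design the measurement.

Solution. This complex must also be taken apart to be measured, and it carries its own means of destruction. The intermolecular disulfide corresponds to the RNA, and thioredoxin's second, resolving cysteine to the nuclease. Any attack would make linkage read low.

Blocking thiols with N-ethylmaleimide (NEM) seems the answer. However, with the related protein disulfide isomerase, NEM can miss most of the linkage whatever the dose or time, probably because the resolving cysteine is hidden until unfolding lets it strike. Suspect the same here. Worm RNA is rescued by rapid milling in denaturant, but this attacker is tethered beside its target, and fast denaturation is unproven.

Therefore make a resolving-cysteine-to-alanine mutant. Purify both complexes by affinity and size exclusion, and determine their molar ratios on a reducing gel. Treat each with 20 mM NEM for 10 minutes, then heat in SDS. At equal loading, the linked fraction is 1 − (nonreduced monomer ÷ reduced monomer). If the suspicion is right, the mutant should show far more linkage at the same mobility. Present the wild-type value as a lower limit, beside the ratio and the mutant value.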